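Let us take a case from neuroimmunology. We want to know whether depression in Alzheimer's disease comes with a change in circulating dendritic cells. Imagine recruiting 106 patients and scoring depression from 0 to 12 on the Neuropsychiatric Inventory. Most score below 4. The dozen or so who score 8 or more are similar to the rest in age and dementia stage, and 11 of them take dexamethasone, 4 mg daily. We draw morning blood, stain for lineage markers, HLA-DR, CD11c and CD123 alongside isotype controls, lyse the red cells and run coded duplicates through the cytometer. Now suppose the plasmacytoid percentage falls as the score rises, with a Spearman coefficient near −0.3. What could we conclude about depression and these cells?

The correlation has to be read in light of who occupies the top of the depression scale. Eleven of the dozen or so highest scorers take dexamethasone at 4 mg daily, roughly equivalent to 25 mg of prednisolone. Glucocorticoids at such doses markedly reduce circulating plasmacytoid dendritic cells, and dexamethasone acts long enough that morning sampling will not avoid the effect. It also raises neutrophil numbers, lowering the percentage further if total leukocytes are the denominator. Isotype controls and coded duplicates cannot reveal this, because the cells really are scarce.

The next question is whether so few patients could produce the whole result. If 11 of 106 hold about the highest depression ranks and the lowest cell ranks, with no relationship among the others, the expected Spearman coefficient is roughly −0.28. That is essentially the value observed. Similar age and dementia stage offer no protection, and the steroid, or the illness for which it was prescribed, may itself contribute to low mood.

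Antidepressants are another possible influence, since their use would tend to follow the score. They would need to lower these cells substantially and consistently to explain the finding, however. No such use is described, and any effect is likely to be much smaller than that of dexamethasone.

The result therefore cannot be taken as evidence that depression is accompanied by its own change in plasmacytoid cells. The likeliest explanation is steroid-induced depletion in the highest scorers. The analysis should be repeated without any glucocorticoid users, ideally with absolute counts, and the coefficient will probably move close to zero. Statistical adjustment cannot reliably separate the two factors when they overlap so completely. Because exclusion leaves almost nobody with severe depression, settling that part of the question requires recruiting high scorers who are not taking steroids.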